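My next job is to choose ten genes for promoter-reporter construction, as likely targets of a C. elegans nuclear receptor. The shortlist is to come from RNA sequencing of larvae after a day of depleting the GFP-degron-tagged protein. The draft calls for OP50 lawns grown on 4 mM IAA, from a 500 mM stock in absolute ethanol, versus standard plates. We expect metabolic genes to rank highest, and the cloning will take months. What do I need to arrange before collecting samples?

My shortlist is only useful if the expression changes come from losing the protein. At about 4 mM, OP50 grows less well with ethanol-dissolved IAA than with K-NAA, the water-dissolved potassium salt of naphthaleneacetic acid. I could spend months cloning genes that simply respond to hunger. Using the free acid in ethanol would not fully rescue the lawn either.

My best bet is therefore 1 mM K-NAA. I will make a 250 mM stock in water, refrigerate it at 4°C, and add 4 mL per liter to agar at around 50°C, leaving control plates plain.

I still need IAA in a pilot, since the auxins can give different phenotypes and neither reliably outperforms the other. Its controls need 100% × 1/500 = 0.2% ethanol for 1 mM, or 0.8% for 4 mM. I will put tagged and untagged larvae on every plate type, then check their stage and a few candidate transcripts. A flat response to one auxin will not be enough to discard a gene.

To confirm depletion, I will image the relevant cells at 0, 30, 60 and 120 minutes, remove background and normalize to the untreated average. I also want untreated worms with and without the auxin receptor TIR1. Loss from TIR1 alone runs from undetectable to almost half, or as much as about 70% with mIAA7, which could shrink the fold changes I am ranking.

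If only high-dose IAA gives a clear response, I will compare lawns on plain, ethanol-only and IAA plates seeded alike. For any mismatch, I will first try equal amounts of concentrated bacteria, and accept IAA once food is equal.

I will draft the sequencing run around 1 mM K-NAA, confirm that choice in the pilot, and raise the dose only for insufficient depletion. Genes that respond just as strongly in untagged worms will stay off the cloning list.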